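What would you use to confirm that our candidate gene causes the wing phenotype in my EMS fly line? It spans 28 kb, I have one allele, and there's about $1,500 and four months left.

I would use complementation tests followed by genomic rescue, assuming your allele is recessive.

1. Cross it to two overlapping Bloomington deficiencies and an independent loss-of-function allele, if available. Allow about a month and $100 to $200. Failure to complement that allele is strong evidence, whereas deficiencies only establish the region.

2. At the same time, order an existing duplication stock, or have a P[acman] BAC or FlyFos clone spanning the gene injected into an attP site on another chromosome. Budget roughly $500 to $1,000 and three months, including crosses. Check which neighbouring genes it carries.

3. Sequence the candidate against the parental strain to identify the lesion.

Wing-specific RNAi with nubbin-GAL4 is a cheap fallback. If your allele is dominant, recreate the lesion by CRISPR instead, starting immediately.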